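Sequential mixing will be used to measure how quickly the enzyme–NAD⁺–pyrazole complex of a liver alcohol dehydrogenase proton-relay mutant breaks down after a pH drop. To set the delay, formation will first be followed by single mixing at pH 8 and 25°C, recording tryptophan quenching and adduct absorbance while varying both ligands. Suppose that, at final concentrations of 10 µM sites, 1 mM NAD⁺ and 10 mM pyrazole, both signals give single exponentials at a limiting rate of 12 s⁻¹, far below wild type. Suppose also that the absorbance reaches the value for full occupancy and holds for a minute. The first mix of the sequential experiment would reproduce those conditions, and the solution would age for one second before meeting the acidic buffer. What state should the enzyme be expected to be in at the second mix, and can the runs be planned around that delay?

A rate of 12 s⁻¹ gives a half-time of about 58 milliseconds, so one second of ageing allows roughly seventeen half-lives. The fraction still unreacted would be about six parts in a million. The mutant is much slower than wild type, but the delay only has to be long compared with the mutant's own rate, and even a twofold overestimate of that rate would leave formation more than 99% complete.

Does that rate describe the finished complex? With a damaged proton relay, I can imagine the ligands binding promptly while proton loss and formation of the bond between pyrazole and the nicotinamide ring lag behind. Tryptophan quenching alone might then report binding and give me too short a delay. Here, though, the absorbance reports the adduct itself, follows the same single exponential and reaches the value for full occupancy. That leaves little room for a waiting intermediate or a sluggish subpopulation. A later rearrangement invisible to both signals is conceivable, but nothing here points to one.

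The rate also has to apply inside the ageing loop. The first mix reproduces the measured final concentrations, pH and temperature, so I am not extrapolating. NAD⁺ is in hundredfold excess over sites and pyrazole in thousandfold excess, so neither runs low. Nor should the complex form and then decay before I use it, since its absorbance holds for sixty times the delay. The second mix will dilute the ligands as it lowers the pH, which may affect how far the breakdown goes, but cannot alter what arrives at the mixer.

I therefore expect essentially every site to be in the enzyme–NAD⁺–pyrazole adduct, still at pH 8, when it meets the acidic buffer. I am confident of this because both the speed and the extent of formation come from this protein under these conditions. A longer wait would add no measurable complex, so I would plan the runs around the one-second delay and go ahead.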